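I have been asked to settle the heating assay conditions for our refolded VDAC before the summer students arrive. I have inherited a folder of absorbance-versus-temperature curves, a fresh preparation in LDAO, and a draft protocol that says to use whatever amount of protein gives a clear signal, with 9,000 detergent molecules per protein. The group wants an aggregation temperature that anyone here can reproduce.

If I approved the draft today, I would be treating dilute and concentrated samples as replicates when they could have different midpoints. I might even guess the direction wrongly. More protein alone tends to bring aggregation forward, but more of both components can delay it. The detergent's protection apparently wins, and a large surplus of micelles does not mean that protection has levelled off.

First I'll record both molarities and divide detergent by protein. Since 1% LDAO is about 43 mM, 9,000:1 means about 4.8 µM protein.

The essential work is two series, because their slopes may have opposite signs. In one, I'll hold LDAO at 1% and take protein from 4.8 to 24 µM. In the other, I'll pair 2.4, 4.8, 9.6 and 19.2 µM with 0.5, 1, 2 and 4% LDAO.

Before heating, I need circular dichroism spectra and an oligomer check. Low ratios may give oligomers, and the lowest detergent concentration may alter the fold even at 9,000:1.

I'll scan both series at 0.5, 1, 2 and 5°C/min, reading 340 nm against detergent-matched blanks. Faster ramps should push the midpoint up. I'll fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with baseline A0, rise ΔA, midpoint Tm and width w. A curve without a transition gets no number.

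From plots of Tm against concentration and rate, I'll pick a low protein concentration with good folding, a finished transition and linear trends. The protocol will then specify protein, detergent and rate exactly.

Finally, I'll repeat with independent refoldings and run a circular dichroism melt at 215 nm. Its midpoint may be several degrees higher, and neither value is an equilibrium stability if aggregation is irreversible. The expected trends rest on little evidence, so my own series must establish their size for VDAC.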